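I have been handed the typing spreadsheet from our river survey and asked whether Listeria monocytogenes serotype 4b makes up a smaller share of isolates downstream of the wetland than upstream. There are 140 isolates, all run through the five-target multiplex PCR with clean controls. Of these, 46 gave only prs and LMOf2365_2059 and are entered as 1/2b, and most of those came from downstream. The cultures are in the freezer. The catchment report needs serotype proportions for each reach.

A quick tally could show a downstream fall in 4b that does not exist. Those two bands also come from ST782, a 4b clone lacking LMOf2365_1900, and from 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and either would swell my 1/2b column at the expense of its true serotype.

Rerunning the PCR would tell me nothing, since the bands faithfully report which genes are present. I will therefore relabel the 46 as "PCR profile IIb, serotype unconfirmed" and have them sequenced. Then I will cluster them by core-genome multilocus sequence typing with references of known serotype, ignoring the software's PCR-serogroup call. True 1/2b falls in lineage I and 1/2a in lineage II, but ST782 is also lineage I, so I need the clone as well. Full O and H serology would be an acceptable substitute.

Only then will I calculate the proportions. Nobody knows how common these strains are in nature, so I cannot borrow a correction factor. I will report the number reassigned divided by the number checked.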